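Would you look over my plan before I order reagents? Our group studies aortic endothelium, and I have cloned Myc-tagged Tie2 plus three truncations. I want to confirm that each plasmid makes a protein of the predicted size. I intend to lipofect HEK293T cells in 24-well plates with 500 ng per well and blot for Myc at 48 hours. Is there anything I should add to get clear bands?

A plasmid's yield depends partly on whether the host cell senses cytosolic DNA. Primary endothelial and smooth muscle cells appear to suppress transgenes that way, which is why a day with the TBK1/IKKε inhibitor MRT67307 helps them. Your hosts, however, are HEK293T cells, which lack effective cGAS–STING signaling and express plasmids readily. You have no reason to add the inhibitor or reduce the DNA. Transfect your 500 ng following the manufacturer's instructions, include an empty-vector well, and blot at 48 hours as planned.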